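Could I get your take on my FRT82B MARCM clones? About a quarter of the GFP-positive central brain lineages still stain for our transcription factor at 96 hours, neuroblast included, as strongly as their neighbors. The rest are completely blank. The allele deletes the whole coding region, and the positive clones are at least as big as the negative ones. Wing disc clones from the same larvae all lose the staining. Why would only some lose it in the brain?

My best bet is that the positive lineages aren't mutant clones. GFP only reports the absence of GAL80, and tub-GAL80 can switch off spontaneously in larval neuroblasts, particularly in the central brain, while rarely doing so in discs. That labels a lineage that is still heterozygous, which would explain the normal staining, good growth and clean wing results.

There are two less likely possibilities:

- The antibody may also recognize a related protein expressed in certain brain lineages but not the wing. The same identifiable lineages should then stay positive in every animal, and you would need an antibody against another epitope.

- Protein or mRNA may persist from before recombination. This fits poorly, because it should give weak staining in the smallest clones, rather than full staining in a neuroblast that has divided for days.

I would first run the cross with and without heat shock, plus a version lacking hs-FLP if available, and count labeled lineages in about 20 lobes each. If the unshocked brains give about as many antibody-positive lineages per lobe as the shocked ones, background labeling accounts for your result. Persistence without FLP points to spontaneous GAL80 failure, whereas leaky FLP should make true, antibody-negative clones.

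If those controls are dark, use HCR or single-molecule FISH against the deleted sequence. Transcript in the positive clones, especially a nuclear transcription spot, indicates a remaining wild-type copy. Staining without transcript points to cross-reaction.

For the phenotype, include the antibody in every experiment, score only negative clones as mutant, and report how many you excluded. Check that those lineages normally express the factor, and compare them with the same lineages in FRT82B controls. Pooling the positives could hide a real growth defect.

If the background is troublesome, test another tub-GAL80 insertion on 3R, or use twin-spot MARCM or negatively marked FRT82B ubi-GFP clones, where a sister clone provides evidence of recombination.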